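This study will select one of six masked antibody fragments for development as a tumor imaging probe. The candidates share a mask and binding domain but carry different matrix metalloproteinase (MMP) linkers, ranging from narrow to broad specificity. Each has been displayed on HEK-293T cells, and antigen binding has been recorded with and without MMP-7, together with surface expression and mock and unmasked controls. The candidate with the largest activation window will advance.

**Primary data.** Candidates will be remeasured in a sequence-confirmed clone lacking MMP-2, -11, -15, -16 and -17 that produces the unmasked control normally. Parental HEK-293T expresses all five and can activate broadly cleavable constructs almost completely. Ranking on existing data could therefore discard the most readily cut linker because it was opened during culture. Marimastat-treated cultures will count as provisional only, since residual activation could still reorder the candidates.

**Calculation.** Signals will be normalized to expression. Leak is (undigested − mock)/(unmasked − mock), recovery is (digested − mock)/(unmasked − mock), and the window is recovery minus leak.

**Validation.** The knockout approach has limited support and findings vary across laboratories, so each candidate will be compared in both hosts with a length-matched 3C protease linker control. Leak above that control will prompt a western blot for premature cleavage. High leak with both linkers will prompt mask redesign. Parental data will be retained where the hosts agree.

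**Decision.** We will advance the candidate with the widest window among those whose leak matches their 3C control and whose recovery is near one.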